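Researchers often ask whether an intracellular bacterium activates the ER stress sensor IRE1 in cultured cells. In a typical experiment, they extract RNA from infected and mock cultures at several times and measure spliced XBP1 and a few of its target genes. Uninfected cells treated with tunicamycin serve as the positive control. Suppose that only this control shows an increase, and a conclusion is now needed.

**1. How can this pattern come about?**

IRE1 may be quiet, or it may be active without yielding spliced XBP1. It only cleaves the message, leaving RTCB to seal it, and infection can lower RTCB. Meanwhile, phosphorylated IRE1 can activate JNK without cleaving anything. The target genes merely follow splicing, and the control never tests infected cells.

**2. What separates those possibilities?**

Early IRE1 phosphorylation matters most. Sample at roughly 1, 4, 8 and 20–24 hours, protecting lysates with phosphatase inhibitors. For each time, calculate (phospho-Ser724/total IRE1, infected) ÷ (phospho-Ser724/total IRE1, mock), setting the cutoff from replicate spread. Track splicing, RTCB and phospho/total JNK too. Knock down IRE1 to confirm both the band and JNK's dependence on it.

**3. Which conclusions are justified?**

Reproducibly increased phosphorylation, preferably with IRE1-dependent signalling, supports "active", with splicing stated separately. Flat phosphorylation and splicing with sound controls support "no detectable activation". Flat RNA results alone leave the question open. The mismatch is not seen by every laboratory, so look for it in your system before assuming it.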